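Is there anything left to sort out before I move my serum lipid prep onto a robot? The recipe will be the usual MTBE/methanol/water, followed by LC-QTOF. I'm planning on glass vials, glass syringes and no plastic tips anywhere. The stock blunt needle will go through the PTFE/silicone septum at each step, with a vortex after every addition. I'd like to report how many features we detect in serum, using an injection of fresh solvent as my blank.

Best answer: Your count would include polysiloxanes from the septa, and your blank would let them pass as serum features because it never meets those caps. Repeated piercing and vortexing with MTBE gives intense peaks from PTFE/silicone, even when you avoid plastics everywhere else.

Make your blanks go through the whole robot method, every puncture and vortex included. Do some with your septa and some with bare PTFE discs, then compare the ladder of ions 74.019 Da apart. Expect it to be over 100 times weaker with discs.

Two things come with that swap. Your blunt needle will occasionally core a disc, so get a conical side-port one (point style 5), which works consistently, though that evidence is qualitative. Discs also don't reseal. Spike labeled standards first, park vials at 4°C, and weigh a pierced vial of solvent over your longest wait, as ratios can mask evaporation.

If both blanks are low, keep your caps. If both are high, check solvents, other vials and the LC. If the discs are much cleaner, switch discs and needle together before counting features.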